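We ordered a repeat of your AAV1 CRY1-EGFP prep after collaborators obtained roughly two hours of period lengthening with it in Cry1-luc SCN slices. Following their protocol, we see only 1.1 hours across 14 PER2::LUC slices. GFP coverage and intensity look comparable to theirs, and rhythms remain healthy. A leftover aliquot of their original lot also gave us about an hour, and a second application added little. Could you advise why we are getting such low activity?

The likeliest explanation is the difference in mouse lines. Added CRY1 can lengthen period up to roughly twice as much in Cry1-luc SCN as in PER2::LUC, which would account for your gap. The original lot gives you the same result, GFP is comparable and a second application adds little, which together suggest an active prep that has reached its maximum effect in your slices.

I would consider these causes, in order:

1. Your line is probably less sensitive to CRY1. Cry1-luc is a transcriptional reporter, whereas PER2::LUC replaces native PER2, a direct CRY1 binding partner, with a fusion protein. That or genetic background could blunt the response, although the mechanism is uncertain. Compare baseline periods and confirm that your collaborators' slices were wild type for both Cry genes, but don't take similar baselines to mean similar sensitivity.
2. The analyses may differ. Including cycles recorded while expression is still rising understates the shift. Exchange raw traces and fit at least five cycles, starting a week or more after transduction.
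3. Culture conditions may differ despite the shared protocol. Compare animal age, medium and measured recording temperature.

Exchanging traces is the quickest check. The decisive one is to run both lines side by side with one lot and EGFP-only controls, measuring each slice against its own baseline. Allow about 25% more Cry1-luc slices, since they damp more strongly and some may lose a measurable period. If Cry1-luc gives two hours and PER2::LUC one, the line explains it. If both give one hour, look at culture conditions.

I wouldn't order more virus or raise the dose. A reproducible 1.1 hours with healthy rhythms is a usable effect.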